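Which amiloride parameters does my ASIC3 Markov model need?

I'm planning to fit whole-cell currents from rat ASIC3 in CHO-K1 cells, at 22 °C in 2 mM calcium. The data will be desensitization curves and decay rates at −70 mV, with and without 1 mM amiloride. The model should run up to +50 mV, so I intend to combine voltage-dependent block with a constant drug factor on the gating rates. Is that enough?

A constant factor will overpredict protection from steady-state desensitization at the positive end. Amiloride moves that midpoint about 0.4–0.7 pH units acidic at −70 mV, but only around 0.1 at +50 mV with a sodium-based internal. Its slowing of open-state desensitization and its potentiation at pH 7 relative to pH 6 are voltage independent, so these effects need separate treatment.

Collect constraints at both voltages. Apply pH 6.9 for 20 seconds with or without drug, test with drug-free pH 6, and divide by the response from pH 8. Add neighboring pH values for midpoints, and longer exposures because amiloride delays the approach to steady state. Keep calcium and the internal identical, as the sodium substitution hasn't been ruled out as a contributor. Measure onset and recovery at both voltages too, since neither is known to be constant.

The shift likely relies on the pore, but that doesn't identify a binding site for your scheme. Leave the slowing voltage independent, and fit the shift separately at each potential.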